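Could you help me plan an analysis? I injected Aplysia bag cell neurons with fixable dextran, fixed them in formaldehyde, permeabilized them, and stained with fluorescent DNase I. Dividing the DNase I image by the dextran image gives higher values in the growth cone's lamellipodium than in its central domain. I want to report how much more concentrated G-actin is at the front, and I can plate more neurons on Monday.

Reporting that ratio alone would probably understate the enrichment. DNase I also labels filament pointed ends and mitochondria, and centrally packed mitochondria add signal while excluding dextran.

Use Monday's cultures to measure this contribution. Prepare two sister groups of about a dozen cones each. Fix one as before. Extract the other alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, brought to about 1000 mOsm with salts and sucrose. Wash once and fix. Stain both with 5 µg/mL DNase I, image identically, and subtract background.

For each region, calculate f = mean extracted DNase I signal / mean fixed-first signal. Leave dextran out, since extraction removes it. Report f beside your periphery-to-center ratio, and repeat across cultures.

Expect a larger f centrally, which means your enrichment is probably conservative. That expectation rests on limited evidence, so if your f is larger peripherally, treat the gradient as a possible artifact.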